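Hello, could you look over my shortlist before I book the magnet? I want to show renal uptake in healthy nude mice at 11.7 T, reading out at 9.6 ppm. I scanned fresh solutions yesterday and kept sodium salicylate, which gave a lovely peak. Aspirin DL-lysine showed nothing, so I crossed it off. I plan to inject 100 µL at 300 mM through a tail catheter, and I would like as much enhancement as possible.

Put aspirin DL-lysine back on your list. Mice hydrolyze it to salicylate within minutes, and it apparently delivers more to the kidney, so contrast could climb sooner and reach about triple the height.

Once you have confirmed that this high dose is tolerated, test both compounds, freshly dissolved, at your planned molarity. Scan before injection and for 60–70 minutes afterward. Track the increase over baseline in 1 − (signal saturated at +9.6 ppm)/(unsaturated signal), and compare at 30–40 minutes, when both peak. The advantage is still preliminary, so choose from your own curves.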